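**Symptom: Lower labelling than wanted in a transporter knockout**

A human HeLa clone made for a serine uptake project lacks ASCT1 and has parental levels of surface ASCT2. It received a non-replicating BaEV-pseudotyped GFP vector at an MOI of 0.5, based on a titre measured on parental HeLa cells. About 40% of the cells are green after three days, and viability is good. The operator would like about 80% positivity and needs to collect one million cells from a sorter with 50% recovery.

**Assessment:** Losing a receptor causes a severe BaEV titre shortfall when human cells lack ASCT2 and must rely on ASCT1, which admits the vector very poorly. This clone retains ASCT2, the receptor that the parental titre mainly reflects, so that problem does not arise. The nominal titre can be used in the usual way.

The reading is what the dose predicts. The expected positive fraction is 1 − exp(−MOI), which is about 39% at an MOI of 0.5. The cells simply received too little vector to reach 80%.

**Action:** Calculate the dose as MOI = −ln(1 − 0.8), or about 1.6, and round up to 2 for an ordinary margin. Keep the cell density, volume and exposure time the same, and check GFP after three days as usual.

At 80% positivity and 50% recovery, collecting one million cells requires sorting 1,000,000/(0.8 × 0.5), or 2.5 million. Prepare about three million to allow for handling losses. There is no need to change envelope or run a special receptor pilot.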